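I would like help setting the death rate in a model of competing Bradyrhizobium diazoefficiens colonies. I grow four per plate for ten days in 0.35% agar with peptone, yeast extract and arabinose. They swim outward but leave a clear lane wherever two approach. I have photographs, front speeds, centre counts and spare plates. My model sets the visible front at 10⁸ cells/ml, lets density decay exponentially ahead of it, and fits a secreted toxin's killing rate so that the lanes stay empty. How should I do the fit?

Count the living cells in the lanes before fitting anything. Such lanes can hold about 10⁸ CFU/ml, and clear agar 4 mm beyond an outward edge about 10⁷. An exponential tail like yours can put the latter near 10⁵, which is 100-fold low. Forcing the lanes to be empty could make the model produce killing that never happened.

The visible front is a poor anchor because a shallow, hazy gel hides many cells. A motile fraction also seems to run ahead without growing dense, so front speed need not predict tail length. How much each effect contributes is unknown.

1. Sample several measured distances beyond an outward edge, moving inward to the edge and centre. Sample the lanes with fresh tips. Extend a pilot until counts become undetectable, and use an uninoculated plate as the blank.
2. Put 100 µl of each sample into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex once more.
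3. Plate 20 µl drops in triplicate, covering total dilutions of 10⁻² to 10⁻⁶ for clear samples and continuing to 10⁻⁸ for turbid ones. Count after about five days.
4. Calculate CFU/ml as mean colonies ÷ (0.02 ml × total dilution), counting the first tenfold step. For example, 20 colonies at 10⁻⁵ gives 10⁸.
5. If you suspect carryover, look for fluorescently tagged cells in the lane under a microscope before discarding any count.
6. Apply live/dead staining to lane agar, and transfer some to fresh medium to test for outgrowth.
7. Fit the model to the measured profiles. If lane cells are mostly alive and resume growing, try suppressed growth and motility first. Include killing only if the viability data support it.

My figures are order-of-magnitude guides from a single strain, so use them to choose dilutions and use your own counts to set parameters.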